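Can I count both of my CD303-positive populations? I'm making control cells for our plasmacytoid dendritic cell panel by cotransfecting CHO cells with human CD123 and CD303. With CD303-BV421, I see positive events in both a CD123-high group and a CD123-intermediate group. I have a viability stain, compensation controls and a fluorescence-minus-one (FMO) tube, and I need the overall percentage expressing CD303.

Count both, using your FMO to set the gate, and divide positive events by all live singlets. That pattern is suspect in CD34-derived cultures, where CD123-intermediate cells can capture antibody, probably through the Fc receptor CD64. An FMO cannot expose that, and removing it can take human IgG together with a commercial Fc blocker. But you are using CHO cells, which lack CD64, so the extra blocking has nothing to fix. A spread of CD123 levels is normal after transfection, because cells take up different amounts of plasmid.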